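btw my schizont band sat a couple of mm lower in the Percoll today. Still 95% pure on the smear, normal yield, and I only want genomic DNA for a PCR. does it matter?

No, that doesn't matter, so go ahead with the extraction. A couple of millimetres usually reflects a small difference in layer volumes, Percoll density or parasite maturity. Your purity and yield show that the separation worked, and any stray rings or uninfected cells are harmless for a genomic PCR.

For the prep itself:

- Wash the cells once or twice in about ten volumes of PBS or RPMI to remove the Percoll. If you aren't extracting today, the pellet will keep at −20 °C.

- A standard blood DNA column kit works directly on the pellet. Schizonts are rich in DNA, so 10 to 20 µl of packed cells is plenty, and much more can overload the column.

- If you have a bigger pellet, freeze the spare as a backup. Saponin lysis (about 0.1% in PBS, followed by a wash) removes residual haemoglobin, but is optional at this purity.

- Use roughly 10 to 50 ng of DNA per reaction. If the product is weak, try a tenfold dilution of the template first, since haem carryover inhibits polymerases. For very AT-rich targets, extending at 60 to 68 °C often helps.

There's no need to change your gradient. I'd only remake the Percoll if the band keeps drifting and purity or yield starts to fall.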